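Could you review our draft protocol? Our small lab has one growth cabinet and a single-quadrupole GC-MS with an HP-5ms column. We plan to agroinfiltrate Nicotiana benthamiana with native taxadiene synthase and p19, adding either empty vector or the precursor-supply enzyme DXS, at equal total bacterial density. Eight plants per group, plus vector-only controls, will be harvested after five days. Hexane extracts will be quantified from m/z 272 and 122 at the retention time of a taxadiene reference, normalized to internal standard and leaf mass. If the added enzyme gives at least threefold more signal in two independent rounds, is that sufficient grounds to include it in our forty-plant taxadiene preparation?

To get from a threefold signal to a better preparation, we need the peak to be taxadiene, the normalization to reflect yield, and the gain to carry over to forty plants.

Peak identity is the most vulnerable step. DXS feeds the whole plastid isoprenoid pathway, so it could raise endogenous diterpenoids, and a diterpene alcohol can dehydrate in a hot inlet to give m/z 272. Vector-only plants would miss a product that appears only with extra DXS. But for that to fool us, the compound would have to elute with the taxadiene reference, also give a strong m/z 122, which is taxadiene's characteristic base peak, and contribute twice the signal of the real product. That is a lot of coincidence compared with the expected explanation, in which native taxadiene synthase is targeted to the plastid and receives more precursor there. The synthase's minor isomer does not offer a way out either, since substrate supply should barely alter its product ratio.

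Next we look at the denominator. If DXS damaged the leaves, water loss could inflate signal per gram, but a threefold artifact would require losing about two-thirds of the leaf mass, which we could hardly overlook at harvest. The internal standard covers injection and solvent-volume variation. The empty vector and equal total density mean that DXS is not being credited for a different bacterial load.

That leaves transfer to the larger batch. One cabinet has position effects, but a threefold difference repeated in two independent rounds of eight plants per group is unlikely to come from those. Forty plants involve the same infiltration repeated more times, and even a substantially smaller gain would repay growing one extra Agrobacterium culture.

The risk of adopting DXS on a false result is low. If both rounds meet the threshold, we have sufficient grounds to include it and can go ahead with the preparation as planned.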